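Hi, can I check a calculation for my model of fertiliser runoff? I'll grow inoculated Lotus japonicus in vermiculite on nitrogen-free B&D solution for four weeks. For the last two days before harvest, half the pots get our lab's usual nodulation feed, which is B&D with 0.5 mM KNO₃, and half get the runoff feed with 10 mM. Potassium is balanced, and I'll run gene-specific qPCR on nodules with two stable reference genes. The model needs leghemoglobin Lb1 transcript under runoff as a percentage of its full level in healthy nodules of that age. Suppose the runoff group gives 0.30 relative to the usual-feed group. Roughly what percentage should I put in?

The arithmetic turns 0.30 into 30% of the usual-feed level, and I see little wrong with the measurement. Balanced potassium removes the cation as an explanation, gene-specific primers separate Lb1 from its close paralogues, and two stable references cover normalisation. Both groups are harvested at the same age, and two days leaves little time for their nodule populations to diverge.

The model's denominator, though, is the full level in healthy nodules, so I need to ask whether the usual-feed group sits there. A feed with 0.5 mM nitrate is compatible with good nodulation, which makes it tempting to treat as neutral. But permitting nodules to form doesn't establish that transcription in mature nodules is untouched. These plants will have seen no nitrate for nearly four weeks, and then both groups receive it. Half a millimolar is ample to trigger nitrate signalling in starved roots, and leghemoglobin transcripts can fall well before nodules look any different.

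Could the dose be too small to matter? Residual solution in the vermiculite will dilute it and uptake will deplete it, so possibly. Still, two days is plenty of time for a transcript response, and neither group could reveal a decline that both share.

The true fraction is 0.30 multiplied by whatever fraction the usual-feed nodules retain. If they keep everything, that gives 30%; if two thirds, 20%; if half, 15%. Slight stimulation is conceivable, but I think some repression more likely, making 30% nearer the upper end. Plants left on the original solution would supply the missing factor for a few extra pots.

I would enter roughly 20% provisionally. That is a judgement I hold loosely, with about 15–30% plausible, because the usual feed risks lowering Lb1 itself. Keep one extra set of pots on nitrogen-free, potassium-balanced B&D through the same harvest, and use runoff relative to that group as the model's final percentage.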